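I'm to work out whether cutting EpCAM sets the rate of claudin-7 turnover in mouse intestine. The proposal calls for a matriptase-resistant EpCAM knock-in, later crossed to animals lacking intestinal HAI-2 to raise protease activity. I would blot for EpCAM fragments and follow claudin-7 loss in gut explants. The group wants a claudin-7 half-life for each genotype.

Those half-lives will only tell me about cleavage if the edited EpCAM otherwise works, so the allele comes first. My reflex would be R80A/R81A, but those mice resemble knockouts, with severe leak and death at two to three weeks. Normal abundance and membrane staining don't reveal the problem. I couldn't tell whether a claudin-7 change meant blocked cutting or lost EpCAM function.

R80L or R80Q avoids that early disease and removes about four-fifths or more of the extra cleavage caused by HAI-2 loss. I'll first blot the mutant beside wild type in cells expressing matriptase. Then I'll compare homozygotes with wild-type littermates, EpCAM nulls and intestinal matriptase knockouts for survival, plus histology and leak at three weeks, making sure the two knockouts separate.

Some cutting persists in HAI-2-deficient gut, so every half-life needs a matching tissue cleavage measurement. Those pups die at about a week even with the single substitution, so I must sample earlier, with age-matched controls. I'll build R80L and hold the cross until I know my line isn't null-like.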